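A vaccine analyst would naturally assume that one clean standard serves for every formulation. Yet the preservative thimerosal follows a sample into the antibody test and lowers its signal, possibly by harming the reagents. In that test, less signal is read as more antigen, so potency can be overstated.

Someone preparing DNA for Nanopore sequencing makes a similar assumption, that more extract must help. But one common elution buffer reportedly inhibits the preparation, perhaps through its azide, so extra extract can spoil the library. Both people have counted one component and delivered several, and the uncounted ones act on the reaction.

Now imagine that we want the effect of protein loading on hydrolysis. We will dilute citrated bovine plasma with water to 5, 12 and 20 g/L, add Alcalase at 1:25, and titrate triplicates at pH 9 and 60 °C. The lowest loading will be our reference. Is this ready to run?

We count protein, and deliver salts and anticoagulant with it. Our reference contains them too. The whole curve will sit low and slope downward, and we will announce substrate inhibition. Adding water helps the sequencer, whose enzyme dose stays put, but ours falls with the sample. That may explain why even 5 g/L loses about a third of its hydrolysis to dialysable components.

So change the preparation. Dialyse the plasma cold against distilled water, with a cutoff near 14 kDa, until the bath holds at about 1 µS/cm. Measure protein afresh, because dialysis shifts it, and only then work out dilutions and doses. Include untreated plasma at both ends. It will give around 10–13%, while the dialysed series should sit near 19% throughout.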